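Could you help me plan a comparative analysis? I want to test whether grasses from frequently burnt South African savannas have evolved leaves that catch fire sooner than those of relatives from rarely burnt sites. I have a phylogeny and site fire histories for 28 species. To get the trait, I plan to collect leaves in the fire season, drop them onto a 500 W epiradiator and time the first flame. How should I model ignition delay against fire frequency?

Change the measurement first, because your model needs a trait that varies. Grass leaves dropped on the disc of a 500 W epiradiator ignite instantly. You would be regressing handling noise on fire frequency, and a flat slope would say nothing about evolution.

Support the leaves on 2-mm wire mesh, 1 cm above the disc. Aim for 370–400 °C on a thermocouple at the empty mesh, with air rising at 0.1 m/s. Load 0.2 g of 2-cm segments, film at 25 frames per second, and count from placement to first flame. This gives delays of about one to four seconds that differ among species.

Moisture accounts for much of that difference and could confound your site comparison. Test each plant both fresh, sealed for no more than 48 hours, and after at least 48 hours at 70 °C. Fresh minus dry gives the moisture effect.

Then regress dry delay and the moisture effect separately on fire frequency using phylogenetic generalised least squares, and frame your conclusions around leaf ignition rather than whole plants.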